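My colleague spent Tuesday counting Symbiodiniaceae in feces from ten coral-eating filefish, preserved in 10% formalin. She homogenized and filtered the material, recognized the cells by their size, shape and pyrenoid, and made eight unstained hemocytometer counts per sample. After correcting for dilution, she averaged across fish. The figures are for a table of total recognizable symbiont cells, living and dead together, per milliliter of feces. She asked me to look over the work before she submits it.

Match the count to the quantity requested, which here is all recognizable cells. Appearance becomes misleading when intact cells are reported as living, because some may have died before preservation. That question would call for trypan blue, which reportedly still marks previously dead symbionts after 10% formalin, checked against fixed healthy and heat-killed cells. Her table pools both groups, so sorting them by color would leave the sum unchanged. Her identification by morphology, dilution correction and use of fish as replicates are appropriate, and she can submit the figures as they stand.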